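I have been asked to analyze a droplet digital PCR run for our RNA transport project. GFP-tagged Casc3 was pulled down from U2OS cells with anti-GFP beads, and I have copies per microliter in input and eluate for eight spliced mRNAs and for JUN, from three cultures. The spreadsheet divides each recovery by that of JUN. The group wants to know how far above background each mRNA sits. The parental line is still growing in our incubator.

JUN has no introns, which is presumably why it is the denominator. Yet Casc3 and eIF4A3 both crosslink to single-exon RNAs, as a class, above control levels. If JUN sits threefold above true background, all my enrichments shrink threefold, however accurately the droplets are counted.

I need each amplicon to supply its own background, so I will request parallel pull-downs from tagged and parental cells with equal amounts of lysate and anti-GFP beads. After correcting for dilutions, percent input is 100 × f × eluate copies / input copies, where f is input volume over lysate volume per pull-down. Enrichment is tagged recovery divided by parental recovery. I will report both recoveries and analyze log ratios across cultures. Where parental counts are too low to quantify, substituting the quantification limit gives me a lower bound.

JUN becomes a comparison transcript that may be weakly bound, with a no-RT control. Some intronless RNAs look negative in other labs' qualitative assays, so the bias could be negligible. I will believe that if JUN recovery is near parental levels and survives confirmed depletion of the fusion unchanged.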